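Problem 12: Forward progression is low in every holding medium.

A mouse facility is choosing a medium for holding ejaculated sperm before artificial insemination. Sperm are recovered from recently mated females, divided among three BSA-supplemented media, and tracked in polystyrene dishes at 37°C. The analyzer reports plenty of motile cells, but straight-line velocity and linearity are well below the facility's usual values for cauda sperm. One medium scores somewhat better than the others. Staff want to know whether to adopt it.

Likely cause: The sperm may be tethered to the dish. On glass, most fresh ejaculated mouse sperm adhere by the head regardless of BSA, whereas few cauda sperm do. The extent on polystyrene is not established and must be checked. Tethered cells can register as motile, and a permanently tethered fraction f reduces mean straight-line velocity to about (1 − f) times that of free cells. The leading medium may just be the one that permits the least adhesion.

Remedy: Establish a nonadhesive surface before ranking the media.

1. Replay the videos and look for heads that stay in place while the tails beat. Tally motile cells as unattached, temporarily attached or permanently attached.
2. If more than about one in ten attach, prepare coated chambers. Dip warm, clean glass slides and coverslips in 0.5–1% molten agarose made up in water, let the excess run off, and dry them. Do not count on a BSA precoat.
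3. Join the pieces, agarose inward, over spacers of about 100 µm. Soak the film with the test medium at 37°C and drain before use.
4. Run portions of one fresh ejaculate in coated chambers, uncoated chambers and the original dishes, then repeat the tally. Do not substitute cauda sperm, which seldom adhere to begin with.
5. Require attachment of about 10% or less in every medium, with flagellar activity preserved. If the coating falls short, check its coverage or test poly-HEMA.
6. Repeat the media comparison on a short, identical schedule after mating and collection.
7. Rank the media using tracks with no attachment. Log the attached fraction for each male and medium, and where it varies, check whether including attached tracks alters the ranking.

Cautions: Filtering the old recordings may leave an unrepresentative handful of cells. Prolonged incubation is also unreliable, because many sperm can stay bound and those released may be hyperactivated.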